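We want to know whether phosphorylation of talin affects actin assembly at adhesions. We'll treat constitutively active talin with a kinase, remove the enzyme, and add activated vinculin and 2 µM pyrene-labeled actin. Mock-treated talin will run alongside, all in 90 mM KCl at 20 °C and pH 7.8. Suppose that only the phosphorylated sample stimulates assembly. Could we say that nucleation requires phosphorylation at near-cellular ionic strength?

A claim of requirement rests on the sample that does nothing, and yours would be doing nothing in a setting with one nearly native variable and two left at laboratory defaults. Upsetting the balance among conditions can push an ordinary activity below detection. Anything that gives it a modest lift then looks like an on-switch.

Your salt screens electrostatic interactions, and the cool, alkaline buffer probably leaves few actin nuclei for the complex to stabilize. The mock-treated sample is expected to be silent under those conditions anyway. You could say that kinase treatment increases activity in that buffer, but calling it necessary would turn a limitation of the assay into a regulatory mechanism.

Activated talin and vinculin need no kinase treatment to nucleate strongly in 100 mM KCl at 37 °C and pH 7.0, even though just 75 mM abolishes the effect at 20 °C and pH 7.8. Make your comparison with salt, temperature and pH all at the warm assay's values. Set the pH at 37 °C, prewarm the solutions, and titrate both talin samples through the low micromolar range, expressing maximum slopes relative to actin alone.

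Also run both at 25 mM KCl, pH 7.8 and 20 °C. If the mock sample fails in both assays, suspect the preparation or damage during incubation. If it works in both, report whatever difference remains at 37 °C as modulation of an existing activity.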